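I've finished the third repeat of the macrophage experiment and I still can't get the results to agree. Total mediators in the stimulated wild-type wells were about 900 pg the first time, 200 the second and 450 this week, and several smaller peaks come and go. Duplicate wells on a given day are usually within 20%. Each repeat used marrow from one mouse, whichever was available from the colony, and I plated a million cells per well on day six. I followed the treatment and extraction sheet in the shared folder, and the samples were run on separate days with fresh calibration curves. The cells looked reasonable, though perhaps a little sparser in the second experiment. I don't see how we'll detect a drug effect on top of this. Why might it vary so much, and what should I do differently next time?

Your duplicates agree, so the variation probably lies mostly between cell preparations. A fourfold spread is not unusual, and the small peaks are probably just crossing the detection limit. I would tackle these causes in order:

1. Cell number and maturity probably differed, as the sparse second experiment suggests. Keep the serum lot, M-CSF lot and feeding schedule fixed, count viable cells, and normalise to protein or DNA in parallel wells.
2. The mice may have differed in age, sex or genetic background. Female cells can yield severalfold more, so check your records. Use one sex at 8 to 12 weeks, or freeze a batch of marrow for pilot work.
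3. Stimulation may have drifted. Use single-use aliquots, warm buffer and exact timing.
4. Extraction or calibration may have shifted. Freeze samples at −80 °C and run them together with one internal standard batch and a pooled QC.

First, reinject any leftover extracts in one batch. If the gap closes, it was analytical. If it persists with similar internal standard areas, suspect the cells.

If your sheet uses brief A23187, which can be weak in polarised marrow macrophages, 1% sterile-filtered Staphylococcus aureus-conditioned medium for 3 hours may lift the small peaks. Results vary between labs, so compare both on one prep before switching.

You can still detect a drug effect. Put vehicle and drug on cells from every mouse on the same day, then analyse log values paired by mouse, so the baseline differences cancel. Start with five or six mice, choose a few abundant mediators as endpoints, and include 10 µM indomethacin as a positive control for prostaglandin inhibition.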